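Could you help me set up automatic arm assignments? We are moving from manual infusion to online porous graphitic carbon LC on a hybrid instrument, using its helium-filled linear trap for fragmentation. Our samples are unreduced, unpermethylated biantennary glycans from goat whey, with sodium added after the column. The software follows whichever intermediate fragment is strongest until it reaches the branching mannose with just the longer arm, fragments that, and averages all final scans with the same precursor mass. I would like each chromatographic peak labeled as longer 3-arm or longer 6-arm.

The most important change is to stop averaging scans by final precursor mass. Your software can reach that mass by two paths, and a 1→6 ion fragments differently depending on which it took. A tallest-peak rule or a single library spectrum could label one pure compound as either isomer or as a mixture.

1. Program two fixed paths from the intact sodium adduct. In one, remove the shorter arm and then the core GlcNAc residues, giving the C ion. In the other, remove the core and then the shorter arm. Both leave the branching mannose at the reducing end, where most ring cleavage occurs. Store their scans separately.

2. Fragment the final ion at 30–40% normalized collision energy and extract the 60, 90 and 120 Da losses. Flag scans where all three are weak, as the residue may still be branched. Disregard any loss supplied by a co-isolated isobaric fragment with another linkage.

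3. Give each path its own 1→6 template. Use 5 : 3.5±1 : 1±0.5 for core last and 4 : 6±1 : 1±0.5 for arm last. Taking the 3-arm off last roughly doubles the 90/60 ratio.

4. Allow a 3-arm label only when the 90 Da loss is at least five times each of the others. Flag a possible mixture when it falls between that threshold and the path's 1→6 range.

5. Require the paths to corroborate each other, using a second injection if necessary. A longer 6-arm should move from a 90/60 ratio near 1.5 to about 0.7 when the core goes last. Even then, a minor isomer could be present.

6. Before counting paired peaks as isomers, collect each, hold them for six hours at room temperature, and reinject. Anomers will each reproduce the pair.

The templates are empirical and have not been broadly validated, so put known isomers through both paths on your instrument before processing the whey. Keep protonated precursors off the target list, because the same ratios cannot be assumed for them.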